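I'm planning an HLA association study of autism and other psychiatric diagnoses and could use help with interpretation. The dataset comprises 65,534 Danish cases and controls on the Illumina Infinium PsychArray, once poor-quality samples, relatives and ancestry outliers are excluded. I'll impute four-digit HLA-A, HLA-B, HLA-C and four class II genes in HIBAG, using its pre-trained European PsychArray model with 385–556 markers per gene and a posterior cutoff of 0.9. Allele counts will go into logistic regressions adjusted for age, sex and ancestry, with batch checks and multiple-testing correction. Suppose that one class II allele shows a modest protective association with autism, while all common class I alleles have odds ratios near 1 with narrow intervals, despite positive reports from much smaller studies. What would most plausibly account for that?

Let's first ask whether imputation could have erased real class I effects. We have a European model matched to the array, Danish samples and hundreds of markers per gene, so confident calls for common alleles should be wrong only a few percent of the time. Even losing a tenth of the log effect would turn an odds ratio of 1.5 into about 1.44. Reducing it to 1.05 would require nearly uninformative calls, which is implausible for common alleles.

Now we compare precision. For an allele at 10% frequency, 200 cases and 200 controls give a log odds ratio standard error of roughly 0.24. With, say, 10,000 cases and 20,000 controls, we get about 0.03. Small studies testing many alleles can easily produce large chance effects that ours would exclude.

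The likeliest explanation is that common class I alleles have little or no effect on autism in this population, and that the earlier positives reflect chance, selective reporting or ancestry mismatch. Rare alleles and tiny effects remain open. If the class II signal survives correction and batch checks, we treat it as a credible, modest association needing replication, possibly marking a linked variant.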